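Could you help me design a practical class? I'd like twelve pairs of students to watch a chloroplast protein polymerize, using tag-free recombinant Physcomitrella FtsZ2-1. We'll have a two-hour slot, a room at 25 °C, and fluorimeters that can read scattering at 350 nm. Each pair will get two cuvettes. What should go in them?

The part to settle first is the solvent, because class recipes tend to be inherited from the best-known member of a protein family or made to resemble the cell. Neither choice ensures that a particular purified protein stays dissolved, and one that doesn't will cloud the sample with no trigger at all. With a textbook FtsZ buffer, your students could see scattering in both cuvettes and go home believing that GTP is irrelevant.

Moss FtsZ2-1, along with FtsZ1-2, has an unexplained tendency to aggregate around neutrality, so pass over Arabidopsis and stromal recipes. Prepare your stock in alkaline buffer from lysis onward. Fill both cuvettes with 7.5 µM protein in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, made with KOH to keep out inhibitory sodium. Have students add GTP to 5 mM in one and an equal volume of buffer to the other. The GTP trace should rise after a lag and stay up through a ten-minute recording. Don't let anyone hurry it by adding KCl or lowering the pH, as both precipitate the protein.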